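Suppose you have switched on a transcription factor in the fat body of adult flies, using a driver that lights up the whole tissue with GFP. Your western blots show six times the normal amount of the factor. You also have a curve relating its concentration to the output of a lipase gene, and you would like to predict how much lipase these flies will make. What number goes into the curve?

You can't tell yet. GFP shows where the driver works, but your factor might accumulate in only a minority of those cells. So stain for the factor itself in matched induced and uninduced tissue, counterstain every nucleus, and count the responding fraction, f. If all cells rise together, use six. Otherwise, with similar cells and unchanged nonresponders, the responders sit at 1 + (6 − 1)/f. Were f one fifth, that would be twenty-six, with most cells still at one. Read your curve at both levels, then average the outputs, weighted by cell fraction.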